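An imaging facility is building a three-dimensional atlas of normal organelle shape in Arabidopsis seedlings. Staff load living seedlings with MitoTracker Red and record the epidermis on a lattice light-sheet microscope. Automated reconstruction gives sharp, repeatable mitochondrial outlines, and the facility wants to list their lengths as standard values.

Question 1. Does this instrument guarantee native lengths?

No. The stain can make mitochondria appear more elongated, and better optics cannot undo a change in the specimen.

Question 2. What should supply the atlas values?

Staff should image undyed seedlings expressing a matrix reporter, average their median lengths, and verify with a differently targeted marker.

Question 3. Would matching dye and reporter outlines validate staining?

No, because real elongation affects both channels. With evidence still sparse, staff should compare stained and mock-stained reporter seedlings themselves, using only the reporter channel.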